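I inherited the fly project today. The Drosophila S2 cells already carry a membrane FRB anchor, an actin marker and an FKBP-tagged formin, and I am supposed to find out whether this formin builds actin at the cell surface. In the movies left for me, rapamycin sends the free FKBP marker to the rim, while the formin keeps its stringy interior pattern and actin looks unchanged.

My drug and anchor evidently work, but the formin never arrived, so I haven't tested its activity. If filaments are holding it, I need to dissolve them temporarily. I'll give 500 nM latrunculin A alongside 1 µM rapamycin for roughly 15–20 minutes, watching for actin foci and formin at the rim. Once I see both, I'll rinse out the latrunculin, keeping rapamycin in every rinse, and record regrowth straight away. These conditions rest on limited work with DAAM1, so I'll tune them on a spare dish of fly cells.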